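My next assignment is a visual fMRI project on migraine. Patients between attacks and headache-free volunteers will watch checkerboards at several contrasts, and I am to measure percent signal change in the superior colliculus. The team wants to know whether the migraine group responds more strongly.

This is a tiny midbrain target, and I have to choose both its border and its voxels. In one-sided tinnitus, those choices can decide whether the neighbouring inferior colliculus appears significantly more responsive in patients: an excess with hand tracing and per-condition voxels can fall short with a template and fixed voxels. I don't know that migraine data behave this way, but a single pipeline would never tell me.

The border seems the stronger influence in tinnitus, so it gets my attention first. I'll have someone trace each superior colliculus without knowing the diagnosis, and I'll also apply a template. Within each, I'll take the top 10% of voxels from the person's F-test of all checkerboards against rest, then fit the same group model. Next I'll keep the border still and select voxels afresh for each contrast level.

I'll plot the group differences with their confidence intervals, because p-values alone could exaggerate a disagreement. Clearly conflicting estimates will be reported as method-dependent. I'm booking the blinded tracing now, and will claim stronger responses only if both checks support them.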